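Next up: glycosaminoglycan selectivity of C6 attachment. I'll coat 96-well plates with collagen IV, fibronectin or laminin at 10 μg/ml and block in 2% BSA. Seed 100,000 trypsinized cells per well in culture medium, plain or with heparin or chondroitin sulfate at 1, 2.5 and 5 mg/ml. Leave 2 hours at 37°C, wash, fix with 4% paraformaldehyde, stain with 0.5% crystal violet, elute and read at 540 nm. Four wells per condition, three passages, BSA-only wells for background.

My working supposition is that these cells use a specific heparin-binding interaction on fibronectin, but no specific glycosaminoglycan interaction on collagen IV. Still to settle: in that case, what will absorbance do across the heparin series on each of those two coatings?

Crystal violet absorbance tracks the number of cells left after washing. Soluble heparin occupies fibronectin's heparin-binding sites and competes with cell-surface heparan sulfate, while integrin-mediated attachment can continue.

Could this much polyanion loosen cells regardless of coating? At 5 mg/ml, heparin brings roughly 30 mM sodium counterions into medium already containing about 150 mM salt. It will bind some calcium and magnesium, but should leave enough for integrins, so a general collapse of attachment is unlikely. The plate also checks for this, because general interference would lower collagen IV attachment too and should show to some degree with chondroitin sulfate, although that polymer is less highly charged.

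On my supposition, BSA-subtracted A540 on **fibronectin will fall with heparin**, levelling off at whatever attachment integrins sustain. These doses are high, so most of the drop may already be present at 1 mg/ml. On **collagen IV it will stay roughly flat**, near the plain-medium value at 1, 2.5 and 5 mg/ml. I'll plot each passage as a percentage of that coating's untreated control.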